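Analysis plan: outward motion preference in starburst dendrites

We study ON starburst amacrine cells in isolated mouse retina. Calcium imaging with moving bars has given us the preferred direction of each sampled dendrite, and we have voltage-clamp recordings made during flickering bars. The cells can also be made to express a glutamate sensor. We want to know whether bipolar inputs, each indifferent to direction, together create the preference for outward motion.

The natural first analysis is to look for a tilt in the space-time map of the recorded current. That detects kinetic gradients, but each bar drives many overlapping inputs, hiding their widths and surrounds even under voltage clamp. Inputs with identical kinetics can produce nearly as much selectivity through size, orientation or surround differences. Our primary experiment will therefore map individual inputs in space and time.

1. We will image glutamate release along dendrites of known preference, keeping regions small because merged terminals look falsely wide.

2. We will present independent black or white 20 µm bars perpendicular to the preferred axis, updated every 20–200 ms according to pilot responses, until split-half estimates agree. Other orientations will separate size from elongation.

3. We will average each input's responses after bar onset at each position in 20 ms bins. The central position gives kinetics, the profile at peak gives width at half maximum, and the flanks give surround strength, extent and timing.

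4. We will regress each property on position along the preferred axis, grouping by cell and animal.

5. We will compare gradients with full-field flash and motion responses. From entry to exit, a kinetic mechanism predicts slow then fast inputs. A size mechanism predicts growing fields with matching flash kinetics and lengthening motion responses. An orientation mechanism predicts long axes turning from perpendicular to parallel. Surround gradients may run either way.

6. We will sum the fitted inputs to predict held-out motion at several speeds. Selectivity is ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is the angle from preferred. Equalizing one property at a time will show how much depends on it.

Motion trials will also check that inputs are untuned. Inhibition will remain unexcluded. These spatial mechanisms rest on modeling, so their prevalence and detectability under imaging noise are uncertain.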